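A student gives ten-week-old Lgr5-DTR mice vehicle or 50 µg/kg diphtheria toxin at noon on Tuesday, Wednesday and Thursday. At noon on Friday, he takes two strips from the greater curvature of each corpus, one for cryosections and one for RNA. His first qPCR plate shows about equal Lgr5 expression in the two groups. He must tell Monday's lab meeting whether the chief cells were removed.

1. Does this result show failure?

No. Surviving gland and isthmus cells apparently upregulate Lgr5, which can completely mask near-total chief cell loss and also confound in situ hybridization.

2. What should decide the matter?

He should immunostain for gastric intrinsic factor (GIF) and calculate depletion as 1 − (GIF+ cells per gland ÷ vehicle mean). Near-complete basal loss, verified histologically, indicates success.

3. Will Lgr5 always behave this way?

It may not. Evidence is scant and labs disagree, so he should track it against GIF counts over time.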